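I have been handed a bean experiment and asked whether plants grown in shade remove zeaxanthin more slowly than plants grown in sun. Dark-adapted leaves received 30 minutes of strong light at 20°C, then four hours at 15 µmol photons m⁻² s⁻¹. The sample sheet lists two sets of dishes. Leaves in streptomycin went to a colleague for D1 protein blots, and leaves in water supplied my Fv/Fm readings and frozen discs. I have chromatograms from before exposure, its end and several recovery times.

Each chromatogram records the balance between two reactions at the moment of freezing. Strong light drives violaxanthin (V) through antheraxanthin (A) to zeaxanthin (Z). In dim light that conversion subsides, and the epoxidase returns the pool toward V. The decline during recovery therefore mostly reflects epoxidation.

The mention of streptomycin makes me check where my samples came from. In leaves, it can slow epoxidation even after stress so mild that Fv/Fm stays level with controls. The epoxidase is nuclear-encoded, but it may respond indirectly to blocked photosystem II repair. Had my discs been treated, I could not take their rates as normal. All of mine came from the water dishes, however, so the standard analysis applies.

1. I will match each chromatogram to its plant, growth condition and sampling time, keeping the plant as the unit of replication.

2. I will convert peak areas to molar amounts with the calibration for each pigment.

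3. I will calculate the de-epoxidation state as DEPS = 100 × (Z + 0.5A)/(V + A + Z). I will also record the total pool per chlorophyll, since sun and shade leaves often differ in pool size.

4. I will compare DEPS before exposure and at its end. If the peaks differ, a higher final value alone will not establish slower removal.

5. I will plot recovery for each plant and estimate its rate, fitting an exponential decline if the shape supports one. Then I will compare the sun and shade groups and give a confidence interval for the difference.

6. I will plot Fv/Fm alongside the pigments to describe photosystem II recovery.

If DEPS falls more slowly in the shade plants, I can report slower net epoxidation under these conditions. My colleague's treatment never touched these leaves, so it calls for no extra control in my analysis.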